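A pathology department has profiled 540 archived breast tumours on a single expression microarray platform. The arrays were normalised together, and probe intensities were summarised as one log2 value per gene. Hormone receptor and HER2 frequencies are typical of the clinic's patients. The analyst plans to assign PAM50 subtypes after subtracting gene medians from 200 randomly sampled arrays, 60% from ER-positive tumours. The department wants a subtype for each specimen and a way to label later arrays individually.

The sampled medians enter every specimen's score, which makes every label depend on the draw.

Write the log2 intensity of gene g in tumour i as x(g,i) = b(g) + s(g,k) + e(g,i). Here b is the gene and probe baseline, s is the effect of subtype k, and e is individual variation. Centring aims to remove b. A subset median, however, also carries sampling error and a contribution from the subset's subtype mixture, which ER matching only partly fixes.

These errors differ by gene, so they alter gene ranks and hence Spearman correlations. Because subtypes overlap, many tumours have two nearly equal correlations, and tiny changes swap the winner. Expect one label in twenty to vary between draws, and possibly more on arrays.

Now consider the mean within subtype k across the full cohort. Individual variation largely cancels, leaving m(g,k) ≈ b(g) + s(g,k). Averaging over K subtypes gives

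r(g) = [m(g,1) + … + m(g,K)] / K.

Subtype proportions no longer appear as weights. The draw acts only through a few borderline memberships, which barely move the means. The procedure follows:

1. Classify all 540 tumours using the planned median reference.
2. Confirm that every major subtype is present, and compute m(g,k) from the original log2 values.
3. Compute r(g), excluding Normal-like if it is scarce or vanishes in some runs.
4. Assign each tumour to the centroid having the highest Spearman correlation with x(g,i) − r(g).
5. Repeat from about ten subsets, measure pairwise agreement, and mark persistent switches and near ties.
6. Store r for later arrays with matching quantification and normalisation, since other processing changes b.

Disagreement should shrink severalfold, although evidence on arrays is limited and step 5 is the local check. The argument concerns repeatability and does not show that the labels are biologically correct.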